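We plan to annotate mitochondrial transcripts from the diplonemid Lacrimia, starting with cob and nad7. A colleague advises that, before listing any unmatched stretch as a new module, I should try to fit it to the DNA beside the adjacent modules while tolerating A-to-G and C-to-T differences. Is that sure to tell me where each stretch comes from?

Without that step, a densely edited module end can fail to align and be listed as a module that doesn't exist. So yes, do it: it will show whether a stretch fits next door once editing is allowed. It won't identify every source. Such fits are known from Hemistasia phaeocysticola cox1, where edited ends are the probable explanation and some gaps remain unexplained. In Lacrimia, judge each gap separately.

Orient both adjacent loci like the transcript and continue their alignments outward. Accept your two substitutions from genome to cDNA only, along with known DNA variants and up to about 50 Ts appended to the upstream module. Give many shuffled flanks the same treatment.

A stretch of several bases needs more than alignment, so look for edited copies between a neighbour's body and its untrimmed flank in unspliced RNA.

When a flank clearly beats the shuffles, extend that module and exclude DNA variants before recording edits. When none does, leave the stretch unassigned and search all contigs and raw DNA reads with the same allowances.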